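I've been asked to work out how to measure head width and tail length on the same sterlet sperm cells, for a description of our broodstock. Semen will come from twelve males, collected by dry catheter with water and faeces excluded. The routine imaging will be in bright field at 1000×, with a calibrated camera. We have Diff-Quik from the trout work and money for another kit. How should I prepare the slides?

Most people would worry first about water or faeces altering the cells, but the collection method takes care of that.

What holds my attention is that one preparation must reveal a very thin structure while leaving a thicker one at its true size. Increasing a treatment until the faint part appears can distort the part that was already visible. Repeating it faithfully on every slide just repeats the error.

For me, the temptation would be to prolong Diff-Quik until the tails show. In Russian sturgeon that stain swells heads despite fixation, and so does plain eosin. No tested timing gives both an unswollen head and a clear tail. Nobody knows why, so I can only suspect that sterlet will respond similarly. If they do, I would describe our fish as having broader sperm heads than they really have.

I'll start with Spermac, which shows both parts in Russian sturgeon at dimensions close to those from electron microscopy. That means 5 minutes in its fixative, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, with a tap-water wash after each. Before doing all twelve males, I'll compare stained heads with unstained cells from the same samples. If the method transfers, the widths should agree and the tails should be traceable to their tips.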